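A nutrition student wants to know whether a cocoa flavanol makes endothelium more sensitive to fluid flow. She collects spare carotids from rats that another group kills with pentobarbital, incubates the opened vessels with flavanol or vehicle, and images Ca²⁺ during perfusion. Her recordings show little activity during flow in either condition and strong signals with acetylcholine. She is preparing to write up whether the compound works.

A quick verdict of "no effect" could reject the flavanol on the basis of an assay that was silenced before incubation began.

**1. Why can she not trust the negative result?**

Nearly every cell in a control carotid should respond to flow. Certain pentobarbital products, notably Pentoject, can remove almost all of that response, and rinsing does not restore it. Flow seems to make the endothelium release its own acetylcholine, so adding acetylcholine would skip the affected step and make the tissue look normal. Her vehicle controls offer no protection because they had the same drug exposure.

**2. How should she obtain tissue for a repeat?**

She should use rats killed with rising CO₂ at the locally approved fill rate, with death confirmed by an approved method that leaves the neck intact, such as femoral exsanguination. Her records should cover the method and all drugs, including the brand, manufacturer, batch and excipients of any pentobarbital.

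If only barbiturate tissue is available routinely, she must first check its flow response against CO₂ tissue from a few animals, and recheck whenever the product changes. Euthatal appears to spare the response, but the evidence comes from one laboratory's young adult male rat carotids, and the reason brands differ is unknown.

**3. How does she show that the assay works?**

She prepares fresh physiological saline with 5 mM glucose and 2 mM pyruvate, then applies about 2–2.5 dyn/cm² without agonist. Shear equals 6ηQ/(wh²), with viscosity η in poise, flow Q in cm³/s, and channel width w and fluid gap h above the cells in cm. Controls should respond reproducibly at 20-minute intervals.

She tests 100 nM acetylcholine separately and reports the percentage responding to each stimulus. Failure of both suggests injury or poor dye loading. Failure of flow alone calls for checking perfusion and then the euthanasia agent.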